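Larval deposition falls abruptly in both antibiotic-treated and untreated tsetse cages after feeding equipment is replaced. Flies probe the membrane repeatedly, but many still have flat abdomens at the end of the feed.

The flies are most likely going hungry because they cannot draw blood through the new setup, and the membrane is the first suspect. Repeated probing shows that they want to feed, and underfed females quickly abort their larvae. The fall in untreated cages means the antibiotic is not the main cause.

A membrane that is too thick or tough is hard to pierce, while a shallow blood layer or trapped air leaves nothing to drink beneath it. Match the old membrane's material and thickness, level the tray, add enough blood to cover it and smooth out bubbles. Check that the cage mesh lies flat on the membrane, since a raised rim can hold flies almost out of reach.

Temperature comes next. Measure the membrane surface at several points, aiming for 35 to 37 °C, because a new heater can be patchy or differ from its display by several degrees. Less likely is residue from detergent or incompletely cured silicone, which calls for thorough rinsing and heat sterilising, or replacement.

The quickest test is to split hungry, untreated flies between the old and new membranes on both the old and new heated trays, using one batch of blood. About 20 flies per combination is enough. Count the engorged flies after ten minutes and see which component the failure follows. If all groups feed badly, try another blood batch with 1 mM ATP as a feeding stimulant.

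Meanwhile, go back to the old equipment or borrow a proven membrane, and offer feeds daily in dim light until most flies engorge. Check beneath the cages for aborted eggs and larvae. Feeding should improve immediately, but deposition will take one or two larval cycles, roughly 10 to 20 days, and the first pupae may be light. The treated flies have also missed antibiotic doses, so keep their pupae from this period separate and screen the offspring before counting them as cured.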